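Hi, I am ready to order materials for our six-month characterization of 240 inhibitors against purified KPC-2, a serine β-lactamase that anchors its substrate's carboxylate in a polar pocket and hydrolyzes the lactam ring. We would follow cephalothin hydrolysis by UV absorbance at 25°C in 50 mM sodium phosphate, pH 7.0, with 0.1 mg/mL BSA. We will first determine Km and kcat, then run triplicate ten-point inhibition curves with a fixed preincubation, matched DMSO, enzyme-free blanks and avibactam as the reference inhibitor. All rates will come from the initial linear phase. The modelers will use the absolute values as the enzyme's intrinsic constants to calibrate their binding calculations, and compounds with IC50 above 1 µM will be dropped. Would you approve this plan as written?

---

Since the modelers will treat your numbers as intrinsic, what matters is how the enzyme in your cuvette differs from the enzyme in their calculations.

BSA could sequester hydrophobic compounds, but 0.1 mg/mL is only about 1.5 µM, and it helps prevent enzyme loss to surfaces, so I would keep it. DMSO is matched, blanks cover spontaneous hydrolysis, and initial rates limit substrate depletion. Cephalothin competition raises IC50, but your measured Km lets you correct for that with reversible competitive inhibitors. Any covalent compounds will have values specific to the preincubation time, which is an ordinary matter of reporting.

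That leaves the buffer. A pocket built to hold a carboxylate can also hold other anions, and you would supply phosphate at 50,000 times your cutoff concentration. I know that phosphate and sulfate are often found in this pocket in class A β-lactamases, though I do not know the affinity for KPC-2 under your conditions. Even weak binding would matter. With an illustrative dissociation constant of 10 mM, phosphate would inflate Km and competitive inhibition constants sixfold, while leaving kcat looking normal.

Would your controls reveal that? Triplicates would agree, and avibactam could match values obtained in similar buffer. The usual substrate correction would not remove it either, because Km would have been measured with the same hidden competitor present. Rankings might largely survive, but the absolute binding energies would be offset, and a compound that should read 300 nM could be dropped at 1.8 µM.

So I would not approve it as written. Before ordering in bulk, spend a day or two measuring Km, kcat and one reversible competitive inhibitor's Ki at about 5, 15 and 50 mM phosphate, holding pH and ionic strength constant. Simply swapping to MES or HEPES would not settle it, since sulfonates can occupy such pockets too. If the constants are flat, proceed unchanged. If they rise with phosphate, which I think is a substantial risk, run the campaign in the lowest concentration that holds pH and give the modelers constants extrapolated to zero phosphate.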